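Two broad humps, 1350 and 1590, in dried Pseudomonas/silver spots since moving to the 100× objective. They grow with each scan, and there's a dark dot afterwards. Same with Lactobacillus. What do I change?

You are almost certainly burning the sample. Those humps are the D and G bands of amorphous carbon, and the dark dot is the char. The 100× concentrates the laser into a smaller spot, and dried silver aggregates heat very efficiently.

Cut the power at least tenfold, aiming for about 0.05 to 0.1 mW at the sample, and start with exposures of 1 to 2 seconds. Use a fresh position, since the damage is permanent. Recover signal by averaging 20 to 50 positions instead of dwelling on one, and avoid the thickest, darkest clumps.

To find a safe setting, record ten successive spectra at one point, saving them separately. If the bacterial bands hold steady, no humps grow and no dot appears, you are fine. Raise the power stepwise on fresh points until you see a change, then work at half that power or less. Focus under white light with the laser shuttered, because a live preview can burn the spot before you acquire.

If it still chars, go back to your previous objective, or use a defocused beam or line focus. Unless you need single cells, a 20× or 50× usually gives more reproducible spectra anyway. Measuring wet also helps by carrying heat away. Discard the affected spectra, as baseline correction will not restore them.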